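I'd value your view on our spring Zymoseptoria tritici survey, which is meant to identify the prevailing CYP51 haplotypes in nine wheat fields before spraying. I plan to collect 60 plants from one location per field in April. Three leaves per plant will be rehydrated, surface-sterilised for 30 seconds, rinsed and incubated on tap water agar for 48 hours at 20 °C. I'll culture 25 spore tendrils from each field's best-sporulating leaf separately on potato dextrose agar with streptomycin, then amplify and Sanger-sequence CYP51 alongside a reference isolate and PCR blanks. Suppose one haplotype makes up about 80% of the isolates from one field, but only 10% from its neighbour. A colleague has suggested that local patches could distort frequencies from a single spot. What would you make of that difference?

At face value, 80% against 10% says that the two fields have very different CYP51 populations. That is roughly 20 isolates against two or three, far beyond chance if each isolate were an independent draw.

But are they independent? I was worried about using one spot, since rain splash spreads clones locally. Looking at the culturing step, though, the sample is much narrower than that. You collect 180 leaves per field, yet all 25 tendrils come from one. Pycnidia within a lesion usually belong to one or a few genotypes, so you could be sequencing a handful of infections repeatedly. One large, productive lesion could supply all 20 matching isolates, and choosing the best-sporulating leaf may favour just that. Two leaves from the same field could easily differ this much, however clean the sequencing.

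So I would read it as a difference between two leaves, which leaves the prevailing haplotype in each field unknown. Collect along a W-shaped transect and take one tendril from each of 25 well-separated plants. That gives you field frequencies for the same sequencing effort.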